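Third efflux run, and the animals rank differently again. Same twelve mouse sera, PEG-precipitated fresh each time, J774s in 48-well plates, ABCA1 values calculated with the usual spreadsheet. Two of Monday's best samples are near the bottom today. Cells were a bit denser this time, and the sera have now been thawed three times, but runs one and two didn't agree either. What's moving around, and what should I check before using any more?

My best bet is that the ABCA1 signal is too small to rank against well-to-well noise. If the spreadsheet takes plus-cAMP minus no-cAMP efflux, the result carries both errors. With apoB-depleted mouse serum, that difference may be only about one percentage point out of ten, so twelve similar mice can easily change places. Density and thawing may have made today worse, but cannot readily explain the first disagreement.

Check the existing data before thawing anything. Recalculate a few samples from raw counts, confirming the plate map, aliquot factors and matching blanks. Then plot the runs against each other, separately for stimulated, unstimulated and subtracted efflux. Estimate each difference's standard error as sqrt(s1²/n1 + s2²/n2), using each condition's standard deviation and well count. If the spread between mice is no greater than that, there is no ranking to recover. If stimulated values agree but differences do not, report total efflux as such, or add replicates and compare group means, keeping negative differences.

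Fresh PEG precipitation is the next suspect, especially if replicates are tight but whole samples jump. PEG is viscous and pellets are easily disturbed, so reverse pipette, fix the timing and spin, and leave some supernatant behind. Third, look for row or edge patterns and weak cAMP induction, which call for shuffled positions and a fixed seeding density. Judge induction with apoA-I, whose efflux should rise severalfold even when serum barely responds.

One plate of spare serum will separate these. Compare six independent precipitations with one precipitation spread across the plate, with and without cAMP. Extra scatter among the six implicates PEG, while scatter in both implicates cells or harvesting.

Once the error is well below the differences you need to detect, rerun the mice alongside a reference pool, using unthawed aliquots if any exist.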